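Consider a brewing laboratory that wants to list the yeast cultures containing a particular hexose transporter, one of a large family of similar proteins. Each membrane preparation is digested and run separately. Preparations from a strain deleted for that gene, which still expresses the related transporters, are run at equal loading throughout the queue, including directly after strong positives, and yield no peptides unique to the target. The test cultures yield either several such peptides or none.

Apply the ordinary criterion of two confidently identified unique peptides, and list the remaining cultures as not detected. That criterion overcalls family members when samples lacking the gene produce stray target peptides, and presence must then be judged from both exclusive-sequence coverage and peptide abundance. However, such background does not occur in every laboratory. Here the deletion strain contains the relatives and follows strong positives, giving both misassignment and carryover a chance to appear, yet it stays clean. The identifications can therefore be read in the usual way.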